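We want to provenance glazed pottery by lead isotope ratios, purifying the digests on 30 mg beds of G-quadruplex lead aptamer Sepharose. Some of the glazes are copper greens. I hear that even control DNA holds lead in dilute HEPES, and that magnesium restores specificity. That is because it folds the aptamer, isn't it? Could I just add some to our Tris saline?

Folding may contribute, though magnesium could well be masking nonspecific sites, and neither explanation is certain. Control DNA does retain lead in magnesium-containing Tris saline, so use 5 mM MgCl₂ alone, pH 6.0. Condition, load and give five 1 mL washes, all at 4 °C. Release lead with three seven-minute, 250 µL soaks in room-temperature 1 mM EDTA, pH 6.0. Copper follows lead, so allow further cleanup for green glazes. Start isotope work once a spiked digest gives about 70–80% lead recovery, with control-DNA lead and other interferents under about 15%.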